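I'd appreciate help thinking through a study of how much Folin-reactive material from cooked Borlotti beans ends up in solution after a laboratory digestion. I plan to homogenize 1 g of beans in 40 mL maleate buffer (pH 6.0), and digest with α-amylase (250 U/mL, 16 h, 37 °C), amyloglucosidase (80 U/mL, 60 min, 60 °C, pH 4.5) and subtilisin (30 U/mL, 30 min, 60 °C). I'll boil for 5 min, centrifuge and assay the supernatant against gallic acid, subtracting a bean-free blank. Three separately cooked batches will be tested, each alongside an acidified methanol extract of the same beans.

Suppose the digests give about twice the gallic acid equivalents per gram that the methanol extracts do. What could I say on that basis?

Folin reagent responds to reducing substances, including phenolics and the tyrosine and tryptophan in peptides, and gallic acid equivalents put them all on one scale. Acidified methanol recovers readily extractable phenolics and leaves most protein behind. Your digestion breaks down starch and protein, bringing peptides and associated phenolics into solution, while the blank removes the enzymes' own contribution.

Homogenizing, 16 hours in warm buffer and boiling will also leach material without any help from the enzymes. That would matter if you were asking how much the enzymes themselves release. However, you are measuring what ends up in solution after the whole procedure, and leached material properly belongs in that total.

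You could therefore say that your laboratory digestion solubilized about twice as much Folin-reactive material per gram of cooked beans as acidified methanol extraction, so the methanol value understates what this digestion brings into solution. Report both values as mg gallic acid equivalents per gram on the same weight basis, with the mean and spread of the three paired ratios.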